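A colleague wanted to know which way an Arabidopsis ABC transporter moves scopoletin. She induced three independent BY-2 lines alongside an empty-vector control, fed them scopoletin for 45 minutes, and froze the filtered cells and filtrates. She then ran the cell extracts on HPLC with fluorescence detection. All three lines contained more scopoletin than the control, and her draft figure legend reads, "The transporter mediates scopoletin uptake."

Reanalyse the extracts and the frozen filtrates after complete β-glucosidase hydrolysis, so that sugar-bound scopoletin is counted too. For each flask, divide total moles in the cells by total moles in cells and filtrate together. If recoveries match, reduced retention with a richer filtrate indicates net export, while the reverse would justify her legend.

The present figure cannot decide this. Tobacco cells store scopoletin largely as glycoside, and an exporter can shrink that reserve even as free scopoletin rises. For now, the legend should say only that intracellular free scopoletin increased.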